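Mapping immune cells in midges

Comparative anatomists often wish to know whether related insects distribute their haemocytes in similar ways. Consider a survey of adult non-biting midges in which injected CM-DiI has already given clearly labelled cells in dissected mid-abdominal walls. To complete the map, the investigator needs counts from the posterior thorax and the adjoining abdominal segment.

These regions should first be examined in unopened specimens. In mosquitoes, flight muscle injured by dissection acquires CM-DiI and obscures the haemocytes beside it, making the area seem sparsely populated. Chill the labelled midge, mount it with the dorsum exposed and the thorax free of pressure, and promptly count through the cuticle within set boundaries. Deep or pigment-covered cells may remain invisible. Because the evidence comes from mosquitoes, verify the choice by dissecting and rescoring the same midges. Lower counts accompanied by newly stained fibres suggest the same interference.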